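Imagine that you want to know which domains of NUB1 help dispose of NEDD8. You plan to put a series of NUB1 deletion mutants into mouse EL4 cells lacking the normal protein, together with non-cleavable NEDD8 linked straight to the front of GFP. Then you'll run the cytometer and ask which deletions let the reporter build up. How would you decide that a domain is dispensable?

Your signal is the amount of reporter multiplied by its brightness. In EL4, that direct junction cuts brightness roughly fivefold, so protein can pile up while an essential domain looks dispensable. Put the spacer SIINFEKL between NEDD8 and GFP. You keep rapid degradation, and you get much more light when ubiquitination stops. Next, block ubiquitination and check that fluorescence gained per unit of blotted protein matches that of a trusted, ubiquitin-dependent unstable GFP. And when a mutant looks flat by flow, call its missing domain dispensable only if the blot is flat too.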